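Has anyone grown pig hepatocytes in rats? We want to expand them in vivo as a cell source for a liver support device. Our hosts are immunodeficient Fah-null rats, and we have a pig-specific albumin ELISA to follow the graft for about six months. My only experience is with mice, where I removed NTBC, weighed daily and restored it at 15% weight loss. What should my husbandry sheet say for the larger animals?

Removing NTBC and waiting for weight loss works in mice, but in rats it tends to bring rescue too late. Without the drug, rats typically last about ten days, whereas mice last a month or two. Their weight also does not reliably follow ALT and AST. A tighter threshold still leaves you with heavy losses, and a continuous low dose can kill in about three weeks. You need to limit both the depth and the length of each injury.

Calibrate your colony first, in small untransplanted groups. Look for a concentration that causes substantial injury while prolonging survival. Start at 0.2 mg/L, since 0.05 mg/L is about as lethal as withdrawal and 0.5 mg/L injures only mildly. Then choose the longest phase tolerated repeatedly, judging by survival, enzymes and fibrosis. Seven days is the likely answer, and at nine you should expect to lose about half. Use Ki67 to check that cycling makes about 3% of host hepatocytes proliferate and that retrorsine suppresses this.

Unless calibration says otherwise, your sheet should read:

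1. Keep rats on 5 mg/L NTBC in their water.
2. Give retrorsine, 30 mg/kg intraperitoneally, two weeks before surgery to block host cell division.
3. One week before surgery, begin 7 days at 0.2 mg/L followed by 4 days at 5 mg/L.
4. On the surgery date, infuse 2.5 million hepatocytes through the portal vein.
5. Repeat the 11-day cycle throughout, with every bottle change dated.
6. Use weight and clinical signs for early rescue or humane endpoints. Never add low-dose days because a rat seems healthy.

Follow your ELISA, then confirm with a pig-specific stain across whole sections from three lobes. This regimen rests on limited experience with human cells, and the schedule's contribution has not been separated from those of dose and retrorsine. Try your pig cells in a few recipients before scaling up.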